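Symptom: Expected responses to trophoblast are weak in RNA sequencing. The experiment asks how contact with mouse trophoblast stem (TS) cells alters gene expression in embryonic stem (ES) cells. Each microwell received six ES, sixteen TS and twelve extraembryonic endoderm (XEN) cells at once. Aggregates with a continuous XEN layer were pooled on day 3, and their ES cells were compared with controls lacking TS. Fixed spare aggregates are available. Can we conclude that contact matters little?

The usual approach pools coated aggregates, but a coat does not prove that ES ever touched TS. XEN grips ES more tightly than TS does, and twelve cells may seal it off, whereas about five leave access. Stain the spares for all three lineages. If XEN separates the compartments, titrate it down toward four or five with other numbers fixed, matching the controls. Sequence only test aggregates with direct ES–TS contact inside a common coat. Evidence for this dose effect is thin and mixed across labs, so verify it by imaging first.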